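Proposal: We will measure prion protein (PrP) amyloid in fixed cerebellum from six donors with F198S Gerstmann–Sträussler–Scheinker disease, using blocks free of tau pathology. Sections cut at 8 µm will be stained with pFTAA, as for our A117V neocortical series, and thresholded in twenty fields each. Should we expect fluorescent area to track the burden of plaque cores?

Review: Most readers will object that pFTAA also binds tau, but these blocks contain none.

My concern is that a probe proven on one version of a target is being trusted with another. Recognition depends on some local feature, and a version lacking it is scored as absent, however abundant it is. Food microbiologists meet this when tracing Listeria by PCR: nearly identical members of one clone can lack the marker gene, so true matches are thrown away.

Here the probe's credentials come from A117V, and nothing guarantees that F198S amyloid offers the same binding site. If it does not, core area will be undercounted, and a heavily affected donor could appear lightly affected.

In F198S cerebellum, pFTAA and HS-84 can indeed leave genuine cores dark, possibly because the filament fold differs. They also light a surrounding rim, probably amyloid-β (Aβ), so even without tau the signal cannot be assigned to PrP. Your total could be low or high, depending on Aβ load. Please use thioflavin S, keeping formic acid off the dye sections. For every donor, stain neighbouring sections with a mid-region PrP antibody and an Aβ antibody. Exclude Aβ rims, which thioflavin S also binds, and report confirmed core area as a percentage of sampled tissue.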